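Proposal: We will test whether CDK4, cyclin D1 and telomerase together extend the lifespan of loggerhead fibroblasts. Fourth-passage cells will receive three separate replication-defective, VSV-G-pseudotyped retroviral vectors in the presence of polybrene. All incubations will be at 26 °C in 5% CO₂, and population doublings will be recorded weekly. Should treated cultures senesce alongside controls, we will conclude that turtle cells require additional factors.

Review: The inference assumes successful delivery, yet delivery is to take place under conditions selected only for the recipient's comfort. Machinery transplanted from one organism to another does not acquire its new host's preferences. If it works badly, a technical failure can pass for biological resistance.

Mammalian retroviral vectors are inefficient in these fibroblasts at 26 °C, probably owing to the temperature needs of enzymes such as integrase. The fraction of cells receiving all three vectors is the single-vector efficiency cubed, assuming independent infection. Halving each vector's efficiency cuts the fully equipped population eightfold. A small culture might therefore senesce because hardly any cells received the set, and the authors would begin searching for a fourth factor that is not needed.

I recommend specifying an infection temperature of 37 °C while retaining 26 °C for growth. Expose cells at about 40% confluence for 12–20 hours, then supply fresh medium and return them to the cooler incubator. Loggerhead fibroblasts can grow for months after such treatment. As a rough planning figure, expect a third to take up each vector and only 4–5% to take up all three. Warm the controls equally, compare karyotypes with the parental cells, and confirm each product by protein or activity assay before drawing any conclusion from senescence.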